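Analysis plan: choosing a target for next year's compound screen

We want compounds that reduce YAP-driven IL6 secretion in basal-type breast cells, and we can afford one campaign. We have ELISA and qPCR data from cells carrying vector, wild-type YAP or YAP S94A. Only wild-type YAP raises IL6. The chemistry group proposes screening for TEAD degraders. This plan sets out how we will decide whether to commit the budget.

The campaign makes sense only if losing TEAD lowers IL6, which our data have not tested. S94A disturbs association with SRF as well as TEAD, and IL6 can fail to respond to this mutant yet climb when TEAD is depleted. A successful degrader could thus do the opposite of what we want.

Before spending, we will knock down all expressed TEAD paralogs together in the vector and wild-type YAP lines, alongside control shRNA. We will subtract vector IL6 from YAP IL6 in each background, then divide the knockdown difference by the control difference. Raw concentrations will reveal any baseline movement.

- If CYR61 and ANKRD1 stay high, we will improve the knockdown before deciding.
- If they fall and the ratio approaches zero in healthy cells, we will proceed once shRNA-resistant TEAD restores induction.
- If the ratio is intermediate, we will deepen depletion to help distinguish partial dependence from leftover TEAD.
- If it is around one or higher despite falling targets, we will shelve the campaign.

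SRF is a thinly documented alternative and must pass the same test before receiving funds.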